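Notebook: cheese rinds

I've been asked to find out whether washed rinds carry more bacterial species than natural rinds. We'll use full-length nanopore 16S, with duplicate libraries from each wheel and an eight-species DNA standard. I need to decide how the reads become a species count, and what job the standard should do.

My instinct is to trim until the standard shows eight, but heavy trimming can discard real residents. Illumina 16S standards run through QIIME 1 uclust and ChimeraSlayer can remain severalfold inflated after gentle filtering, mainly because of the software. I'll have to see whether my nanopore workflow does anything similar. First I'll remove just singletons and doubletons and confirm all eight species. A big surplus will send me looking for chimeras and contaminants, then trying another nanopore-compatible pipeline. I'll tighten the filter only if the duplicate rind libraries lose mostly sporadic sequences and the rind comparison holds.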